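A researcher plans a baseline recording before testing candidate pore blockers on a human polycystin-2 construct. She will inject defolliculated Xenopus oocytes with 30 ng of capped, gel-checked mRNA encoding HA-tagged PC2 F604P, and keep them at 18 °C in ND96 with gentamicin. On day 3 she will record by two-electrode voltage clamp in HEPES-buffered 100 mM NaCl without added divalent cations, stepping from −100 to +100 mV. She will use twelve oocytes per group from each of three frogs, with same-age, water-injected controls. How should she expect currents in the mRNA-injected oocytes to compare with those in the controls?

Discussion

Start with what the construct should contribute. Wild-type PC2 gives little current at the oocyte surface, but F604P, in the S5 helix, favours an open gate and conducts monovalent cations without an agonist. Thirty nanograms of intact, capped mRNA and three days at 18 °C should provide ample expression. An HA tag could in principle disturb trafficking or gating, but it is small, and nothing stated places it in the pore.

Next, consider the gentamicin. Aminoglycosides are polycations that can block cation channels, so its presence during recording could compromise a baseline for pore blockers. Here it is confined to the incubation medium. Extracellular block should reverse as the oocytes move into antibiotic-free recording solution, as should inhibition by the calcium and magnesium in ND96, so neither gives good reason to expect a silent channel.

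The recording solution needs more thought. Omitting divalent cations relieves their block of inward sodium current through PC2, but it also unmasks endogenous oocyte conductances, notably connexin hemichannels. Water-injected controls may therefore carry noticeable current, particularly during strong depolarisation or prolonged exposure, and the amount can vary between frogs. This risks narrowing the contrast in a leaky batch. However, both groups experience the same bath, a well-expressed open mutant should exceed that background, and age-matched controls from three frogs already measure it.

Finally, check the driving forces. With sodium outside and mainly potassium inside, a nonselective cation channel should reverse near zero or modestly negative to it. The voltage steps therefore sample substantial inward and outward currents. Calcium-activated chloride current is unlikely to masquerade as the signal, because the bath supplies almost no calcium to enter.

She should expect substantially larger currents in the mRNA-injected oocytes, probably several times those of the controls, with inward sodium current at negative voltages and outward current, carried largely by potassium, at positive voltages. The exact ratio will depend on the batch, but a clear separation is very likely, and the protocol is suitable as written.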